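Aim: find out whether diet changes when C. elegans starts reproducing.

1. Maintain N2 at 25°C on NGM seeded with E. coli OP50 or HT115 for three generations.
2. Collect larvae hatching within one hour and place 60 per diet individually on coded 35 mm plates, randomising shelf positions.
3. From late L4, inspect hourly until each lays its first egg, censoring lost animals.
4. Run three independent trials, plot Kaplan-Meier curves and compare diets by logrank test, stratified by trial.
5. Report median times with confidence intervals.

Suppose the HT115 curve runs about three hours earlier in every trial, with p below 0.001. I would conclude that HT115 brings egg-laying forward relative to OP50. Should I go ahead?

My first concern is whether the two groups start their clocks at the same point. Diet can affect how long mothers retain eggs, so timing from laying could hide a difference in embryonic age. Collecting larvae within an hour of hatching avoids that, and three generations on each food should limit carryover from the previous diet. Parental nutrition may contribute, but that is part of the dietary comparison being made.

Next I wonder whether the scoring could create the gap. Hourly checks blur each time by up to an hour, but they do so in both groups, and the shift is about three times that interval. Starting at late L4 catches animals before they can lay. A thicker lawn might conceal a first egg, although more eggs soon follow, making a consistent three-hour error unlikely. Development is sensitive to temperature, but randomised shelves and a shared inspection schedule should spread incubator gradients and bench cooling across both diets.

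Censoring could mislead if slow developers preferentially crawled off one food. However, it would take substantial, selective losses in every trial to move a whole curve this far, and nothing here suggests them. HT115 is commonly used for RNA interference, but without a targeting construct I have no reason to expect a knockdown.

Finally, an earlier first egg could reflect faster larval growth, earlier ovulation or shorter egg retention. That would matter for a claim about a specific reproductive mechanism. The proposed conclusion concerns only when laying begins, which is what was measured, and it holds under any of those explanations.

I would go ahead as planned. I am fairly confident that this result would show HT115 bringing egg-laying forward by about three hours relative to OP50 in N2 at 25°C, with little risk that the procedure produced the difference.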